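A thawed protein solution containing a little soap-like additive can give a flat light-scattering trace with almost all its protein insoluble. The additive stops existing clumps from growing, but preventing them takes far more. Centrifugation reveals the loss.

Similarly, chromosomes in a plant repair mutant can look whole in the first meiotic division and fragment in the second. Broken pieces are probably held against their sister copies until these separate, so early scoring exaggerates repair.

Both samples pass an easy test while failing the one that matters.

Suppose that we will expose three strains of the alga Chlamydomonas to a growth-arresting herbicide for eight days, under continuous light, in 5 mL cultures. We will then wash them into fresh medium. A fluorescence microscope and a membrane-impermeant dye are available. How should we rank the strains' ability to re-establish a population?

| Case | Easy test | Real requirement |
|---|---|---|
| Protein | Flat trace | Solubility |
| Plant | Early appearance | Repaired breaks |
| Alga | Dye exclusion | Sustained division |

Staining might therefore overrate a strain that stays intact but cannot divide. This needs checking in algae, but it happens in the parasite Leishmania. There, drug-arrested cells can exclude dye and retain GFP yet mostly never resume growth during follow-up, for unknown reasons, and staining can rank lines backwards.

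Unlike the plant's breaks, this failure may never become visible in the cell, so later staining is no substitute for growth. Wash about twelve independent cultures per strain and schedule, alongside untreated controls. Inspect weekly, passage the positives, and retain the negatives. Rank strains by the fraction regrown by a fixed day, with binomial intervals.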